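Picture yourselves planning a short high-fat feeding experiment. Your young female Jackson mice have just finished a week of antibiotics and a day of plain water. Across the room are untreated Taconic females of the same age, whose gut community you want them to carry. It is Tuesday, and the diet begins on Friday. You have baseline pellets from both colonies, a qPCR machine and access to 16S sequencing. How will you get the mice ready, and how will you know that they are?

Most of you will reach for a gavage needle. But whether the slurry is faecal or caecal, expect to wait about a week. Put each recipient in a clean cage with one donor, and expect a donor-like community in about a day. Continually eating fresh droppings may be the reason, though that remains unproven.

So pair them today, and sample on Wednesday, on Friday and then weekly, because the resemblance may fade. Leave the pairs together for a fortnight, sharing the diet, unless you have checked that earlier separation works.

Now, what counts as evidence? Keep some mice on the antibiotics-only schedule, and their bacterial load will recover within days too. Load therefore cannot confirm transfer. Use the baseline sequences to find variants characteristic of each colony, then ask whether recipients have gained nearly all the donor set and lost most of their own, compared with untreated controls.

Remember also that direction matters. Gavage that works from one colony into another can fail completely in reverse. Pilot each direction, even if you plan to co-house.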